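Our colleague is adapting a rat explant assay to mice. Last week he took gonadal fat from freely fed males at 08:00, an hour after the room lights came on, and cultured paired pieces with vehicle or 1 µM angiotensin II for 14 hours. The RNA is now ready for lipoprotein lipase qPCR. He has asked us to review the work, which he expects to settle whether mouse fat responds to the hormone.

The pairing is sound, but an unchanged transcript would not settle the question. In male rats, feeding alone does not make perirenal fat responsive. Suppression appears in tissue obtained six or twelve hours after lights-on and is missing at lights-on and mid-dark, broadly in step with phospholipase C β4. His only collection sits beside one of those silent periods.

The rat evidence is slight and may not transfer to another species or depot, so he needs to find the window in his own material. He should collect from fed mice at 0 and 6 hours after lights-on, adding 12 and 18 hours if numbers allow. Preincubation and treatment length must match across groups, and a fragment from each mouse should be frozen for measuring the enzyme.

For each animal, he should calculate target minus reference Ct, take the treated-minus-vehicle difference, and compare those differences between collection times. Until then, any negative finding applies only to fat taken one hour into the light phase.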